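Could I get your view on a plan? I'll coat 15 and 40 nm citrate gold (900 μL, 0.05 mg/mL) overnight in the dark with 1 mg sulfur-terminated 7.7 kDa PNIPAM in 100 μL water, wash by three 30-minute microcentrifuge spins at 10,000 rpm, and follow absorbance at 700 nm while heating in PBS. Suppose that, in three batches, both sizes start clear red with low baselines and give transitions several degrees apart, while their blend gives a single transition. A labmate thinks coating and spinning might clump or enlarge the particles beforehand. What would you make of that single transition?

I'd read the single transition as the two sizes aggregating together as their PNIPAM shells collapse. If they behaved independently, the blend should resemble the weighted sum of the separate curves, with two steps several degrees apart, provided each size contributes appreciable signal at 700 nm.

Could the preparation have changed them first, as your labmate suggests? For the cores to grow, they'd need a supply of gold, and you aren't adding any gold salt. Ripening overnight under such mild conditions should be negligible. Clumping during a spin is more conceivable, but you have roughly twenty times as much polymer as gold by mass, which is ample for a protective coat. Substantial clumping would also turn the suspensions purple or blue and raise the absorbance at 700 nm, and yours start clear red with low baselines, in PBS, where poorly coated citrate gold would aggregate. A few dimers could escape notice, but I can't see them merging two transitions. Those same preparations give distinct transitions on their own in all three batches, so whatever the coating and spinning did, the populations still differ when you mix them.

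That leaves the interaction between them. Once the first population becomes sticky, it can plausibly capture the other, whose chains are already close to collapsing, and draw both into mixed aggregates. I'd go ahead as planned and describe the blend as having one cooperative aggregation transition.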